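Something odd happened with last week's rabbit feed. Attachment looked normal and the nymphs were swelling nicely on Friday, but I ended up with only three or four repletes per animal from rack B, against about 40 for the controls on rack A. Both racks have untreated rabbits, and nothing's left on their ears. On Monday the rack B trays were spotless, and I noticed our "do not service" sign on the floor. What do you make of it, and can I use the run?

It looks as though rack B was serviced over the weekend after the sign fell, and your repletes went out with the tray waste. Nymphs swelling on Friday would have dropped over the next day or two, which fits the bare ears and spotless trays.

Call the facility manager today, because live ticks may have left containment.

- Ask who cleaned the rack and where the waste went. If the bags are still there, have them sealed and autoclaved or otherwise treated under your protocol.
- Search the rack, floor, drains and cage wash route, and put down sticky tape barriers. If nobody serviced it, this also checks for an escape.
- Tell your biosafety officer, including whether the ticks were infected. You may be missing about 36 per rabbit.

You can't use rack B's recovery figures, so record them as lost to a probable husbandry error. Its attachment counts and observations through Friday still stand, as does rack A. The few repletes can go to the colony if otherwise suitable, but are a biased sample for weights or molting. If you need the comparison between racks, repeat with fresh rabbits, since these may now have tick resistance.

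Next time, fix the sign on with cable ties, brief the weekend staff, and infest on Monday so most drop-off falls on weekdays. Ear bags emptied daily would also keep repletes out of the trays.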